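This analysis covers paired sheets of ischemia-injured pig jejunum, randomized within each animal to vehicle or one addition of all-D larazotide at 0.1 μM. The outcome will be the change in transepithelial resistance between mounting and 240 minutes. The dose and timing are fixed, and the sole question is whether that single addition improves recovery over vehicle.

Resistance readings arise from the tissue's response to everything that follows the addition, including any change in the peptide itself. On injured pig jejunum ex vivo, all-D larazotide is trimmed at its glycine ends and persists only around twice as long as the L form. That picture is not uniform across labs, so anyone claiming sustained exposure, or potency per intact molecule, should measure the parent and its end-trimmed products in their own chambers.

Our question makes neither claim. The treatment is defined as one addition at 0.1 μM, and whatever happens to the peptide afterward is part of that treatment. Trimming therefore cannot bias the randomized comparison, and no survival measurement is needed to interpret it.

For each pig, we will subtract the resistance change in the vehicle sheet from that in the treated sheet. With the animal as the unit of analysis, we will report the mean difference, its 95% confidence interval and a two-sided paired t test. If the interval lies wholly above zero, we will conclude that the addition improves recovery.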